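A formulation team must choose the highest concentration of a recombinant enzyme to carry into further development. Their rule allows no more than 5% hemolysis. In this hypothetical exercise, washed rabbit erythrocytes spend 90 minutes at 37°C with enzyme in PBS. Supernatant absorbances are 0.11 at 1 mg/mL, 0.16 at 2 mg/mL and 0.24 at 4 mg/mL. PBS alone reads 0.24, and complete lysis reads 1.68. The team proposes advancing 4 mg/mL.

**Question 1. Do these readings justify the choice?**

They do not, because the choice assumes that background lysis is the same with and without enzyme. Washed cells can lyse in protein-free PBS, and added protein can stabilize them. Both lower doses read below PBS, which suggests such protection. At 4 mg/mL, damage from the enzyme may have replaced the background it prevented.

**Question 2. What should the team do before choosing?**

It should establish zero with an inert protein, as follows.

1. Prepare bovine serum albumin (BSA) in the enzyme's buffer, matching molarity at every dose. Also match by mass if the molecular weights are far apart.
2. Incubate enzyme, BSA, PBS and complete-lysis wells together.
3. Measure supernatant hemoglobin at the start and end. If BSA wells climb substantially, titrate BSA, obtain fresher cells or shorten the incubation.
4. For each dose, calculate percent hemolysis from the absorbances as 100 × (enzyme − BSA) / (complete lysis − BSA).
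5. Report PBS on its own line.

If carrier BSA is added throughout, the team should also test without it, since albumin can bind and inhibit some lytic agents.

**Question 3. Suppose the readings repeat and BSA gives 0.08 at every dose. Which concentration qualifies?**

The denominator becomes 1.68 − 0.08 = 1.60. The three doses exceed BSA by 0.03, 0.08 and 0.16, giving about 2%, 5% and 10%. Thus 4 mg/mL fails, 2 mg/mL sits exactly at the limit, and only 1 mg/mL passes with room to spare.

The rise with dose supports real activity, but a small excess could also mean that the enzyme protects less well than albumin. Before fixing the concentration, the team should confirm the excess with a second inert protein or an inactive enzyme mutant. No typical gap between PBS and BSA is established, so it must be measured with the team's own cells and plates.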